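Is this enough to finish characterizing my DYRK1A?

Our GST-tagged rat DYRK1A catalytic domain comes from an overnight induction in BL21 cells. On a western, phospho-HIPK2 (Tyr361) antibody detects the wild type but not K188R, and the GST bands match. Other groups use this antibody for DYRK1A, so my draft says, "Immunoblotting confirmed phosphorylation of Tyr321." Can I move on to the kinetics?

The customary argument is that a band missing from K188R must be the advertised site, and it fails because K188R loses every autophosphorylation site at once. In fact, your antibody also detects DYRK1A-Y321F made in bacteria, probably through other phosphotyrosines. Neither its citation record nor the resemblance to HIPK2 establishes specificity.

You can start the kinetics, since the band shows that the kinase folded into an active form. Just replace your claim with "indicated tyrosine autophosphorylation," name the antibody and say that the residue was not determined. Tyr321 autophosphorylation is well established, but cite that as independent work.

To demonstrate it in your own material, induce Y321F alongside both constructs and screen candidate antibodies on all three, normalizing to GST with K188R as background. You want one that sees wild type and misses Y321F, while a general phosphotyrosine antibody confirms that Y321F still autophosphorylates. Failing that, map the site by tandem mass spectrometry.

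The cross-reaction evidence is qualitative, so its share of your band is unknown. Subtracting Y321F won't reveal it, because the substitution can also change activity.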